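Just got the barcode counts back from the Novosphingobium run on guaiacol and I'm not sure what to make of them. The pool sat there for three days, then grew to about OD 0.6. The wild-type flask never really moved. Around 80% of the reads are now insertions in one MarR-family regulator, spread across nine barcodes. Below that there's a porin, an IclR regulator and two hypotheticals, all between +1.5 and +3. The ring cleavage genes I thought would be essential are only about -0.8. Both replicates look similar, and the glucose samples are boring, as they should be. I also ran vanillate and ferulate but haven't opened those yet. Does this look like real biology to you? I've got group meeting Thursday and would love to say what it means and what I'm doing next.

Yes, it looks real. Nine barcodes, agreeing replicates and quiet glucose controls suggest that losing this MarR permits some guaiacol growth, probably by derepressing catabolism. The lag fits rare mutants taking over, though even a poor grower can dominate a stalled pool. The mild ring cleavage scores don't show those genes are dispensable, because mutants can barely fall behind when most of the pool isn't growing.

1. Before Thursday, check that the insertions span the gene in both orientations, which argues against effects on neighbors, and look nearby for a demethylase.
2. Open vanillate and ferulate to see whether the effect is guaiacol-specific. If the IclR scores strongly there and adjoins aromatic catabolic genes, it may repress another part of the pathway.
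3. Propose a clean MarR deletion and complementation, measuring growth and guaiacol consumption, then ring cleavage knockouts in that background. If the IclR checks out, build its single and the double at the same time, since it might only help in combination. Keep the MarR single if it does as well.

Streak out the enriched pool now, since most colonies should be MarR mutants you can test immediately.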